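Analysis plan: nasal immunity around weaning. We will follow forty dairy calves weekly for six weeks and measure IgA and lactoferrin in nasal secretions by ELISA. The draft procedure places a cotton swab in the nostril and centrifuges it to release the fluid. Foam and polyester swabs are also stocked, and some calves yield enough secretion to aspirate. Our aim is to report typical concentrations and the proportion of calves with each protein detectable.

Both proteins must pass through the same cotton before being measured. Absorbents can retain proteins selectively, so even identical swabbing could understate concentrations and turn weak positives into nondetects. In salmon mucus, wipes tend to spare IgM and lose complement C5, gauze does the opposite, and cotton loses both. Those preferences rest on limited evidence and cannot select a swab for calves.

We will therefore first aspirate secretion from about twenty animals and divide each sample into four 300 µL portions. Three will enter 0.45 µm centrifugal filters containing comparable amounts of cotton, foam or polyester, and the fourth will enter an empty filter. After ten minutes at 13,000 × g and 4°C, matched portions will be assayed on one plate against standards.

For each protein, recovery will be 100 × swab concentration / empty-filter concentration. We will adopt the material whose recovery is high and stable from dilute to concentrated samples. One swab will serve both assays only if it passes for both. Otherwise, we will collect and process two separately.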